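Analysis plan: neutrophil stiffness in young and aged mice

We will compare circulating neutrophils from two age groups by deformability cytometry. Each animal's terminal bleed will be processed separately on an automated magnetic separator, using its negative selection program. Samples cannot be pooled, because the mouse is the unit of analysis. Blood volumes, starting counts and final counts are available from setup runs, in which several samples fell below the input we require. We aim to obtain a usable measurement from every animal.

Automation does not prevent the loss of platelet-coated neutrophils, which are common in mouse blood and probably leave with the magnetic fraction. Extra washes would remove only unbound platelets. We will therefore measure CD41 on Ly6G-positive cells before and after separation and, unless aggregates are rare at input, pilot donor platelet depletion.

Subject to ethical approval, mice of each age will receive anti-GPIbα (about 2 µg/g intravenously) or isotype antibody the day before collection, followed by gentle handling. Successful depletion is defined as a reduction of more than 90% in CD41-positive platelets.

The primary pilot outcome is recovery, calculated as output neutrophils divided by input neutrophils. Output per mL of blood is secondary, because it would also rise if treatment merely brought more cells into circulation. A roughly two- to threefold gain in yield is plausible but poorly established, so final planning will use our own values.

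If recovery improves and purity, viability, CD62L, CD11b and stiffness remain comparable to controls, depletion will be applied identically to both age groups.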